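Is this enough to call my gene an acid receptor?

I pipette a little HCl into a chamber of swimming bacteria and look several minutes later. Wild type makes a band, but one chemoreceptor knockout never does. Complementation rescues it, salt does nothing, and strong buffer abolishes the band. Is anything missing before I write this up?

Best answer: Those bands develop while acid spreads, potentially lowering pH everywhere. Your knockout might behave differently in acidified medium yet flee gradients normally, and all three controls would still pass.

Instead, leak acid continuously from a microinjection needle, around 0.4 picoliters per minute, keeping bulk pH steady. Film the first 10–30 seconds and count nearby swimmers relative to baseline, alongside wild type and a motile nonchemotactic mutant. Include multiple knockouts, since redundant receptors hide each other. Until then, write "required for band formation after bulk acid addition; role in gradient sensing unresolved."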